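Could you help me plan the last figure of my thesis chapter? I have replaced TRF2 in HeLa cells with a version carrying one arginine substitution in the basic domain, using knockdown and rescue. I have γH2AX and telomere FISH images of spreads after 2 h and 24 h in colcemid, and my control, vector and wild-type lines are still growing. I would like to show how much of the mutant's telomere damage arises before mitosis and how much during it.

The standard figure would plot 2 h foci as premitotic and the later increase as mitotic, but that assumes your mutant still needs about four hours of arrest to lose protection. Some basic-domain mutants apparently lose it sooner. Yours may or may not, and interphase nuclei will tell you.

Fix all four lines without colcemid, alongside fresh sets of spreads, and count damaged telomeres in about 45 interphase nuclei per line. Do this three independent times. Make sure the vector line exceeds the control and wild-type TRF2 brings it back down.

Then draw three panels, for nuclei, 2 h and 24 h, each showing mutant minus wild-type rescue means by replicate. Do not subtract across nuclei and spreads, which resolve telomeres differently.

If the first panel sits at zero and the second is raised, report accelerated mitotic deprotection. If the first is raised, the early foci may include inherited damage. If only the third is raised, the standard subtraction is reasonable. Should your argument depend on excluding a brief late-G2 defect, also score G2 cells and try shorter arrests.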